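A tool that touches living machinery can change how it works, leaving even the controls in a treated state.

Probes expressed to mark the lipid PI3P also tie it up, scattering the cell's central recycling compartment. Cargo still leaves at the usual rate, so the cells seem normal until their layout is compared with probe-free neighbours.

Pipettes used to find connections between neurons can detect far fewer than optical methods do. They possibly spill nucleotides that quieten synapses on approach. The recordings look clean, yet the circuit appears sparse.

Neither disturbance announces itself, and exposing it takes a comparison without the suspect ingredient.

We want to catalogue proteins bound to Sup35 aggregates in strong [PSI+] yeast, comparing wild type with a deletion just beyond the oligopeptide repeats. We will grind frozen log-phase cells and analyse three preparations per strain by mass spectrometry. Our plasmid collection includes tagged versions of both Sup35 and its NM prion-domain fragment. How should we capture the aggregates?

Any expressed handle will sit inside the assemblies while they are working, and may alter them before capture.

- The handle corresponds to the lipid probe or pipette.
- The aggregates correspond to the compartment or synapses.
- A clean pull-down gives the same false comfort as normal cargo release or quiet recordings.

Tagged NM erases this deletion's slight enlargement of aggregates, even at single copy with the native promoter and matching mutation. It may recruit chaperones more readily, so the catalogue could miss real binding differences.

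Begin by sizing aggregates from tracer-free strains on semi-denaturing agarose gels, at matched Sup35 levels. Then put a small epitope between the M and C domains of each full-length variant. Run tagged and untagged pairs together, and proceed to capture only if the shift keeps its direction and approximate size.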